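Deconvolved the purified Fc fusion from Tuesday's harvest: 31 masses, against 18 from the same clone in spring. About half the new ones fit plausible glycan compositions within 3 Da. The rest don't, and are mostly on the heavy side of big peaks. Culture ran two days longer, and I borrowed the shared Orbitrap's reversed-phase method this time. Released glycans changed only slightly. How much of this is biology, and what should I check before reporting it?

My bet is that most of the increase comes from the borrowed method, with a smaller biological contribution. Satellites on the heavy side of big peaks suggest adducts, and the released glycans argue against a large glycosylation shift. A 3 Da match is also weak evidence, because so many compositions are possible that some will fit by chance.

The deciding experiment is to run retained spring material and Tuesday's batch back to back, with the same buffer exchange, load and processing. If spring also gives about 31 masses, it's the method. Anything reproducibly unique to Tuesday is a real sample difference. Without a retain, run Tuesday's batch on the spring method.

I'd check these in order:

- Look for adducts by subtracting the nearest big peak from each new mass. TFA gives +114 and its multiples, which can pass for extra glycoforms, while sodium gives +22, potassium +38, and phosphate or sulfate +98. If the method uses TFA, flush and rerun in 0.1% formic acid. If TFA has to stay and the instrument is an Exactive type, try All Ion Fragmentation at its lowest energy, since the collision cell can strip TFA that survives in-source CID. Compare it on and off to see whether it works for your protein without costing sialic acid. For salts, use fresh solvents and a longer desalting wash.
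- Test for deconvolution artefacts by reprocessing both datasets identically. Keep only masses supported by several consecutive raw charge states that survive modest changes in settings. Better sensitivity alone can also lengthen the list.
- Consider changes from the longer culture, particularly glycation (+162), oxidation (+16), altered C-terminal lysine (128 Da) and clipping. Released glycans miss all of these. PNGase F followed by reduction makes them easier to see, and a remaining +162 suggests glycation, although O-glycans will remain too.
- Check for damage from the method if you see losses of 291 Da, since hot acid and harsh source settings can remove sialic acid. Try a cooler column and a gentler source.

Report only reproducible species, with adducts grouped under their parents, and compare relative abundances instead of peak counts. Call glycan assignments tentative unless they agree with the released glycans and match as closely as your main peaks do. If an important mass remains unexplained, use a peptide map.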